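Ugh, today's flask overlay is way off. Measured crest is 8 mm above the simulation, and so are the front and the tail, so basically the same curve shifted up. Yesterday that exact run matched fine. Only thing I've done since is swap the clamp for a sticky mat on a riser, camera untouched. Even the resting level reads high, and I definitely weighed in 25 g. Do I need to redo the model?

No, leave the model alone. The riser has almost certainly lifted the flask relative to the camera, so your old height zero is wrong. A shift that also appears at rest can't come from the simulated flow, and your weighing rules out the fill.

1. Compare today's resting image with yesterday's. The flask base and rim should both have risen by the same 8 mm as the liquid. You can confirm with a ruler that the riser and mat sit that much higher than the clamp's seat.
2. Reset zero to the inside bottom of the flask, or whichever point the simulation uses. Take the correction from the flask's position so that it stays independent of the curve you're testing.
3. Replot the overlay. Today's data should be usable, since raising a level flask doesn't change its orbit.

If a millimetre or two remains, the flask may be nearer to or farther from the camera, or the changed viewing angle may be adding parallax. Raise the camera to match and recalibrate with a ruler at the flask's position. Also check that the mat is level and the riser doesn't rock.

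For future runs, put a small reference mark on the glass and take a resting frame each session, so the zero follows the flask whatever it's mounted on.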